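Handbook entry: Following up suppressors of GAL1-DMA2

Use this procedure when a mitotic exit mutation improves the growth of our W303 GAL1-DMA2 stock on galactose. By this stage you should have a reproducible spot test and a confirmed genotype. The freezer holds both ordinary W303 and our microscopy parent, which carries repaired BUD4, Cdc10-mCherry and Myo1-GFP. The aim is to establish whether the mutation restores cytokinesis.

Crossing everything into the microscopy parent is customary, but its repaired BUD4 can weaken suppression.

1. Build control, defect, suppressor and combined strains with both repaired and native truncated BUD4, keeping markers matched. This exposes any allele dependence.
2. Confirm the unsuppressed defect with each allele, so that rescue is interpretable.
3. Score septin clearance, constriction, 1C recovery and growth separately, because they can disagree. Hyperactive Tem1 restores clearance and growth with either allele, but 1C recovery only with the truncation.
4. Draw conclusions within each background before comparing them, since pooling can falsely suggest complete rescue.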